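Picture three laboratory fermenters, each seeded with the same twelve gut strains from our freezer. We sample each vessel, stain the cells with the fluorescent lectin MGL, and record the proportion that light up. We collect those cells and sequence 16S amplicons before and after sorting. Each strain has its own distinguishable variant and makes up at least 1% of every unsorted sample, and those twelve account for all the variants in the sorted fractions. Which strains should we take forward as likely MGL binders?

Before ranking anything, ask whether the sort turned up an organism that the input missed. In natural communities it can, because sorting concentrates rare cells, and because intact stray cells may bind the lectin too. Taxa that recur only in positive fractions then need their own unscored list, a comparison with blanks, and a test in culture, however unlikely their usual habitat seems.

Now look at our fermenters. Everything in the sorted fractions belongs to the twelve strains, and all twelve are comfortably measured in every input. There is nobody to put on that extra list. The ordinary ranking covers all the candidates, so we use it.

Begin with the usual filter, which requires detection in all three inputs and abundance above 0.1% in at least two. All twelve pass. Next, for each strain in each vessel, calculate f × p / u. Here f is the proportion of events that were lectin-positive, p is the strain's share of the positive fraction, and u is its share of the input. Suppose a tenth of the events were positive, and a strain rose from 5% to 30%. Its estimated binding probability would be 0.6. Average across the vessels, rank the strains, and plot score against input abundance to check that one does not simply follow the other.

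Then grow the leaders individually from the freezer stocks. Examine them by flow cytometry at the lectin concentration used for sorting and over a titration, alongside unstained and detection-antibody-only controls. Require the signal to drop with 100 mM GalNAc and, separately, with 10 mM EGTA, because MGL depends on calcium. Staining that you cannot block is nonspecific.

Finally, be careful with a strain that fails to stain. Surface glycans change with growth conditions, so it may still have bound in the fermenter.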